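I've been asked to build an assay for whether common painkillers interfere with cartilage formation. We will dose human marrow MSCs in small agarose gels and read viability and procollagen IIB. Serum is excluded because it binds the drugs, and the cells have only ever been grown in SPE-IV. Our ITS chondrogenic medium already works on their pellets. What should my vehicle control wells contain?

They need 5% SPE-IV in the chondrogenic medium for the entire induction, as does every drug well. Otherwise these MSCs can die in agarose, and I might misread that as toxicity. Pellets and embedded chondrocytes manage without it, so they would falsely reassure me. This small share of expansion medium sustains the cells and still allows cartilage differentiation. Since support is limited to one group's staining, I'll first compare drug-free gels with and without it, using live/dead dyes on undigested samples at about day 10.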